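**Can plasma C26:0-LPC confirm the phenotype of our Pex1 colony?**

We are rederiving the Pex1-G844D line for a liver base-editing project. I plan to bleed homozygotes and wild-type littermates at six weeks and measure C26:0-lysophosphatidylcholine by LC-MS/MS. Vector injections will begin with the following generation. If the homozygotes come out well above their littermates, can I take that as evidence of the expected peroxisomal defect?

**Best answer**

Yes, that is the right reading.

The time to be careful with this marker is after liver-directed correction. In Pex1-G844D mice given an AAV9 base editor as newborns, C26:0-LPC remains as high as in untreated mutants through about four months, even though total liver C26:0 and histology become nearly normal. A high value in those animals can make a recovering liver look uncorrected.

Your injections start a generation later, so every mouse in this bleed is untreated. There is no treatment response for the marker to miss. The defect raises C26:0-LPC, and detecting that rise is the ordinary diagnostic use of the assay.

Keep both genotypes on the same chow, collect and store their plasma in the same way, and run the samples together with an isotope-labeled internal standard. Then compare the homozygotes with their littermates. You do not need liver tissue to answer this question. If the homozygotes are clearly elevated, record the biochemical phenotype as confirmed and set up your breeding pairs.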